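In label-free HILIC-MS/MS with a structural-analogue internal standard, ΔUA,2S-GlcNAc,6S can become unmeasurable at amounts where the other heparan sulfate disaccharides, including the trisulfated one, still give measurable signals. If you judge sensitivity by the fragile trisulfated species, you may therefore miss ΔUA,2S-GlcNAc,6S in scarce samples. The evidence is limited, and the size of the gap isn't established.

The likely cause is background from the internal standard, although carry-over or system contamination could also explain it. In any assay, if a constant spike adds signal to an analyte's channel, that signal dominates once the analyte is dilute enough, masking it or inflating its apparent amount. The analyte most like the standard is a sensible place to look first, but resemblance isn't established as the reason.

The problem can occur with pure disaccharides in solvent spiked with ΔUA,2S-GlcNCOEt,6S, which differs from the affected analyte by one CH₂. The purity and amount of the spike might well change it, so the same pattern shouldn't be assumed in your method. With any analogue standard, include spiked and unspiked blanks by default, and repeat them with each new lot. They cost only a few injections.

Before any concentrated standard, inject a solvent blank, the internal standard alone at its working level, and a mixture giving 0.025 pmol of each disaccharide per injection, with and without the spike, ideally in triplicate. Inspect every analyte's channel.

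If only the spiked blank shows analyte signal, first try a smaller spike, which may cost precision, or another lot or different transitions. If both blanks show it, look for carry-over or contamination. If both are clean but the spike weakens the analyte, suspect ion suppression. Where background remains, set reporting limits from replicate spiked blanks and report blank-level signals as not detected. Subtracting the blank removes a stable bias but leaves its noise.

Ordinary normalisation to the internal standard is fine when the analyte is far above the spiked blank in both samples and calibrant. A small background in one minor component also matters little for total heparan sulfate or the dominant disaccharides in ample material. If the blanks are clean and the signal is weak even without the spike, sulfate loss, adducts, adsorption and poor ionisation are the right suspects. If the blanks are clean and the spiked low standard is measurable, keep the method.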